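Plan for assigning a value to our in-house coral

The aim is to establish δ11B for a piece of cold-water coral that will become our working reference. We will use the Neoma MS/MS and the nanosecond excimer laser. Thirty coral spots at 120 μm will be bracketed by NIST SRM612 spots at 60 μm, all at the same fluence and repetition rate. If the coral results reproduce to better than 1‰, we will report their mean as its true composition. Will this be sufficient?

The plan will not establish the true composition, and you should expect its mean to be too high. On the Neoma MS/MS with this type of laser, carbonate δ11B climbs as the sample beam is widened past the glass beam. Your coral spots have four times the area of your glass spots. All thirty would share the bias, so close agreement among them would say nothing about accuracy, and the error would pass into later work that relied on this coral.

Please don't try to repair it with a plasma-loading correction. That model predicts a fall, the direction seen on Neptune instruments, and you would end up increasing a value that is already high.

I recommend these changes, of which the first matters most.

1. Bring coral and glass to the same diameter, within 10 μm. Use 80 μm for both, at about 4.5 J/cm² and 12 Hz. This avoids the rise, and means should agree with reference values within uncertainty.
2. Read the 11B signal before deciding that you need anything larger. About 40 mV typically delivers your reproducibility target. Using 120 μm on both materials would require an accuracy check first.
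3. Add a homogeneous, boron-rich carbonate with an accepted δ11B. Keeping the glass at 80 μm, run interleaved triplicates at half, equal and double the area, which means diameters near 57, 80 and 113 μm. Other units and tunings need not respond alike, and this shows how ours behaves.
4. Report each of those means as a difference from the accepted value. Normalising to the equal-area result would hide any error at the very setting you intend to use.
5. Should the coral ablate very rapidly, confirm the matched setting with a standard that ablates at a similar rate.

Go ahead with the thirty spots at matched beams, and assign the value when the accompanying carbonate standard reads correctly within uncertainty.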